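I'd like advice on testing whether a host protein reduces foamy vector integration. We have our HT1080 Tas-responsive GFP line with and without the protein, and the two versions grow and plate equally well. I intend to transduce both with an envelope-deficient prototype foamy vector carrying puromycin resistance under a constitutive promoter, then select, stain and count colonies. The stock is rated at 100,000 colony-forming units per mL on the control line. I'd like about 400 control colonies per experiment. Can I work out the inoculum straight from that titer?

Yes, you can. An extra allowance is needed when cells identified by a constitutive viral marker must also turn on a Tas-dependent indicator to be counted, since only a minority may do so. Your readout is survival in puromycin, and your titer is already in colony-forming units. The GFP gene plays no part in the count, so the ordinary calculation applies.

1. Divide the colonies wanted by the titer. For 400 colonies at 100,000 units per mL, you need 4 μL of stock per cell line. Dilute it a hundredfold so that you can pipette it accurately.

2. Seed four dishes per line, with 200,000 cells in each at transduction. Give each dish 100 μL of the dilution, or about 100 units. The multiplicity is then 0.0005, comfortably below 0.01, so nearly every colony will represent a single integration.

3. Include the customary controls. Untransduced dishes show that selection is complete, and dishes given an integrase inhibitor from the time of transduction show that the colonies depend on integration.

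4. After about two days, add puromycin at your established killing dose. If the cells need replating, split all dishes identically and scale up the dish number to retain your colony target. Renew the medium every few days until the untransduced cells are dead and colonies are visible.

5. Fix, stain and count. Divide colonies by the volume of undiluted stock, correcting for any cells discarded at replating, to obtain each line's titer.

6. Divide the test titer by the control titer. For colony totals a and b, the relative counting error of the ratio is about sqrt(1/a + 1/b), which is 7% with 400 in each.

Go ahead with 4 μL per line, repeat on independent days, and report the colony titer ratio as your measure of relative integration.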